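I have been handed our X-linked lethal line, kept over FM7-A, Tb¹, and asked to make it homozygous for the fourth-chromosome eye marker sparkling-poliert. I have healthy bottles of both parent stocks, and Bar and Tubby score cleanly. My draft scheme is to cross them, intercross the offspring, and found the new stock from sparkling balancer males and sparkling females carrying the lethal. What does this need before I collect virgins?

I must first move the lethal over another balancer, such as fluorescent FM7c. FM7-A is an X;4 translocation, with its essential X tip and rDNA attached to an unmarked fourth chromosome. Two sparkling fourths would displace that piece, killing the balancer males. Their brothers carrying the lethal die too, leaving my stock without fathers. During the transfer I will collect extra flies, since I cannot assume Mendelian ratios for X or fourth-chromosome markers. Once the lethal is rebalanced, I will make sparkling homozygous, which also clears out the hidden piece.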